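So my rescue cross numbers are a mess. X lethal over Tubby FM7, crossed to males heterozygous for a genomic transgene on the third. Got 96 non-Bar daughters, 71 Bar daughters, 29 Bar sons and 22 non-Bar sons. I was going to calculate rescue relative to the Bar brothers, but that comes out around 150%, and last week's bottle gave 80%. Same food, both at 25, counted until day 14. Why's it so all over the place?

The Bar brothers are almost certainly the problem. FM7 males survive poorly, and how poorly varies with crowding. Also, if your Tubby balancer is FM7-A, its essential X tip sits on an unmarked fourth chromosome, and Bar sons die without it. Mothers with one copy lose about half their Bar sons, and copy number can differ between mothers. You got 29 against 96 non-Bar sisters, where equal survival would give equal numbers. Dividing by such a small count inflates the estimate and makes it noisy enough that 80% and 150% could differ by chance alone.

Use the non-Bar daughters instead, since they carry no balancer X. Only half the lethal sons inherit the transgene, so full rescue predicts about 48. Your 22 gives about 46% rescue, with a 95% interval of roughly 30 to 70%. Recalculate last week's bottle this way first. If the two roughly agree, you have your explanation.

If they still differ, check these in order:

1. Crowding may be killing or delaying the rescued males. If they emerge mostly in the last few days, use fewer parents and count until about day 18, before the next generation appears.
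2. Some non-Bar sons may come from nondisjunction and carry their father's X. They are sterile if XO, but fertile if the mother was XXY. Check any X markers, and rebuild the stock from single females if these males are common.
3. The lethal may let some escapers through. Score the transgene marker if you can, because all truly rescued sons carry it, compared with only about half of escapers or nondisjunction sons.

Next time, set up at least three replicate crosses with about five virgins and three to five males per vial, flipping every two days. Score daily, since weak males get stuck in the food, and aim for 300 or more non-Bar daughters in total. Run the same cross with fathers lacking the transgene to measure your background of non-Bar sons. Homozygous transgene fathers, if healthy, double the useful sons, and you then drop the halving.

If rescue stays near 50% with a clean control, it is real but partial, and I'd try another insertion site.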